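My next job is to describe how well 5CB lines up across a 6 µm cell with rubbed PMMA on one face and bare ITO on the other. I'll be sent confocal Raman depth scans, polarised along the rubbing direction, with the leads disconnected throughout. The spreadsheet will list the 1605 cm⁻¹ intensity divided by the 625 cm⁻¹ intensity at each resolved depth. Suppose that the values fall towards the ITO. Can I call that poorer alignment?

The trap I remember in these cells concerns raw field-off/field-on ratios. Applying a voltage changes signal collection, so those ratios differ with depth mostly for optical reasons and imitate an anchoring difference.

Here no voltage is applied, and every value is already divided by the 625 cm⁻¹ band. Losses shared by the two bands have cancelled, and that reference doesn't vary with in-plane polarisation. There is also no field-driven tilt to worry about. The column is S_off/N_off, which is just the quantity I want for initial ordering. A lower value towards a bare electrode is expected in this kind of cell and is consistent with less order there.

I'll plot the values against distance from the PMMA, keep the points inside the liquid crystal, and estimate the scatter from repeat scans. Then I'll compare the two ends. If the decline is larger than the scatter, I'll take the ordinary reading and write that the 5CB is less well aligned along the rubbing direction towards the ITO.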